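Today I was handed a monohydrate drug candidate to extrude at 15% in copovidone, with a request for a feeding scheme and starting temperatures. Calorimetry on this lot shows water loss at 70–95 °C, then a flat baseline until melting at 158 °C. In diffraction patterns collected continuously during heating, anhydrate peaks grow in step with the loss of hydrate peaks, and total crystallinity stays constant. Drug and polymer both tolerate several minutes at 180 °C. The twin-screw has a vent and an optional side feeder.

Do I need the side feeder? It would matter if this hydrate became temporarily disordered on drying. In a preblend, such a drug can recrystallize before the polymer softens, so I would melt the plasticized carrier upstream, cool it, and add the hydrate just before intensive kneading.

Here, though, the diffraction series shows one crystal form turning directly into the other, with no dip in crystallinity. The calorimetry agrees, having no recrystallization exotherm. There is no disordered interval for me to catch. Feeding into a cool melt would only give me anhydrous crystals in stiff polymer.

I will use an ordinary preblend at the main throat and rely on heat and mixing. The monohydrate weight will be the required dry drug weight divided by one minus its water fraction. I will ramp the barrel to about 165 °C, knead there, and vent the steam, checking that the melt stays below 180 °C.

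Afterward I will examine the strand by polarized light microscopy and measure assay, impurities and moisture. Any remaining crystals will call for the usual adjustments to mixing, residence time or loading.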